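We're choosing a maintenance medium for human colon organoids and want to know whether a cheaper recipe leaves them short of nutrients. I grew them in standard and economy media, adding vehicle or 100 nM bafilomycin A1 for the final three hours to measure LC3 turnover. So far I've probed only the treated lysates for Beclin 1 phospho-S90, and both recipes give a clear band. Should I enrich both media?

Blot your vehicle lysates before changing either recipe. Bafilomycin itself can provoke S90 phosphorylation in nourished cells, so those bands cannot establish a shortage. Divide phospho-S90 by total Beclin 1, then compare economy with standard medium using only vehicle samples.

This effect has limited support, all from cancer lines, so check it by comparing drug with vehicle in standard medium. In separate wells, give 5 mM N-acetylcysteine for an hour before drug or vehicle. If that prevents the rise, reactive oxygen species are the likely cause.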